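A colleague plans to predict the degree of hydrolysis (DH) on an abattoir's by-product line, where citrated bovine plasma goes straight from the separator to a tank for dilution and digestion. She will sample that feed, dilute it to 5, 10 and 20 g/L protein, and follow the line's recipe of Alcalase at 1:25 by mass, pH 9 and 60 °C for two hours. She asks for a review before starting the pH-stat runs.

Dilution alone misleads when someone wants the greatest achievable cleavage, because dialysed plasma outperforms untreated plasma even at 5 g/L. Her question, however, concerns a line that digests untreated plasma, and her samples are that very material. Their DH is the figure she needs, whereas dialysing them would overpredict what the line delivers.

She should measure the feed's protein, dilute it and dose the enzyme as proposed. She can expect lower DH at 20 g/L, and should use the resulting curve for her forecast. The plan is approved as written.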